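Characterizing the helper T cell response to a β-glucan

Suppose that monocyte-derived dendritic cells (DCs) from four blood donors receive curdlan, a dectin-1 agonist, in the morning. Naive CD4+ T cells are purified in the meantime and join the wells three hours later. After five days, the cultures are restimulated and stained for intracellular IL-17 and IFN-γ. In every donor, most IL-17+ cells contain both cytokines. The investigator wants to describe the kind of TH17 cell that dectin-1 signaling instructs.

These plots cannot yet be attributed to curdlan, because the length of DC priming can reverse the phenotype. Dectin-1 first induces IFN-β, which induces integrin β8. That protein appears at around 8 h and peaks near 16 h. Integrin αvβ8 and the protease MMP14 then release active TGF-β, which restrains IFN-γ co-production. T cells added early probably begin responding without it, and five days together do not compensate. Expect about three quarters of IL-17+ cells to co-produce after brief priming, but only a fifth after two days. Donors handled on one schedule all share its bias.

Proceed as follows.

1. Most importantly, divide each donor's DCs into 48 h priming, 3 h priming and unstimulated arms. Culture them 1:1 with naive CD4+ T cells for five days, then restimulate.
2. Follow active TGF-β with reporter cells at several times, including T cell addition, to judge whether priming is sufficient. An ELISA of acid-treated supernatant detects total TGF-β, which does not change.
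3. Supplement short-primed co-cultures with 20 ng/ml active TGF-β1. If its absence is responsible, co-producers should drop to about a fifth.
4. Treat long-primed co-cultures with 5 µg/ml antibody blocking TGF-β receptor II. Co-producers should climb to about two thirds.
5. Report total IL-17+ frequency alongside the co-producer fraction, which is double-positive cells divided by all IL-17+ cells. The fraction can move while the total stays level.
6. Sort IL-17+ cells and compare the non-pathogenic markers IL10, MAF and PTGDS with the pathogenic markers IFNG, TBX21, IL1R1 and CXCL3.

If co-production persists after long priming, examine type I interferon, since both blocked signaling and excess IFN-β prevent TGF-β activation.

Every conclusion should name the priming time. The expected proportions rest on limited evidence from monocyte-derived DCs, 48 h is not an established optimum, and markers do not prove pathogenicity in vivo.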